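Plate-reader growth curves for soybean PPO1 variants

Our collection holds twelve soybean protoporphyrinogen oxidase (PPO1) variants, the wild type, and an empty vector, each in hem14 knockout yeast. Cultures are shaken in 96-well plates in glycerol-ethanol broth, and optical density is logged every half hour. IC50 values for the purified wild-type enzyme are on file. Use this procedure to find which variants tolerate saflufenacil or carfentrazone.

1. Give each herbicide its own broth. Saflufenacil inhibits yeast better at pH 3 and carfentrazone at pH 6, so a shared broth can make sensitive strains look tolerant.
2. From 100 mM DMSO stocks, add 5 µL of saflufenacil per mL (500 µM) or 1 µL of carfentrazone per mL (100 µM). Dosing near the filed IC50 will probably do little, because cells can require hundreds of times more.
3. Run wild type alone, in twofold steps around those doses, at both pH values. These starting points come from limited work on agar and need confirming in liquid. Check the final pH for drift, and inspect cell-free wells for precipitate, which raises optical density.
4. Adopt, for each compound, conditions that nearly flatten the wild-type curve. If none do, as can happen with fomesafen, assay the enzyme instead, since growth would not demonstrate resistance.
5. Include herbicide-free wells with identical pH and DMSO to expose acid or solvent injury. Only the empty-vector strain should fail there.
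6. Run about four independent cultures per strain, scoring each against its own control to allow for differences in vigor.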